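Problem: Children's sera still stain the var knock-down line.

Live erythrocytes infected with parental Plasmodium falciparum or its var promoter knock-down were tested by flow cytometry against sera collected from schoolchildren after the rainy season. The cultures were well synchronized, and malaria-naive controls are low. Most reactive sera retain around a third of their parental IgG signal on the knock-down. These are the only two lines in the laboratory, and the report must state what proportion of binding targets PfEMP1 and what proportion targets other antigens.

**Likely cause:** It is customary to label all knock-down binding as non-PfEMP1, but the knock-down appears to keep some PfEMP1 on its surface. Expect that shortcut to roughly double the other-antigen share and put PfEMP1 about 10–20 percentage points too low.

**Remedy:** Without a matched SBP1 knockout, use mildly trypsinized knock-down cells as the baseline. Do not dismiss trypsin as indiscriminate. PfEMP1 is generally cleaved at 10 µg/mL, whereas RIFINs reportedly survive that dose and are cleaved at 1 mg/mL.

1. Try 0, 5 and 10 µg/mL with a few reactive sera, and look for a plateau in binding.
2. Divide stage-matched pigmented trophozoites of both lines into mock and enzyme tubes. Incubate for 15 minutes at 37 °C in PBS alone or with TPCK-treated trypsin, normally 10 µg/mL. Add trypsin inhibitor and wash.
3. Stain the four preparations together with each serum at 1:10, including naive controls.
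4. Subtract uninfected-cell from infected-cell geometric mean fluorescence. Retain sera above the naive mean plus three standard deviations on mock parental cells, then subtract each preparation's naive mean.
5. With P as mock parental, K as mock knock-down and T as digested knock-down, report **(P − T)/P for PfEMP1 and T/P for other antigens**. Include (P − K)/P as a conservative PfEMP1 figure.

**Checks:** Both digested lines should settle near the same floor. A higher parental floor suggests incomplete digestion, resistant PfEMP1 or differences in other antigens. If K equals T, no correction is needed. Confirm RIFIN and STEVOR survival by Western blot, with high-dose trypsin as a cleavage control and an intracellular protein to show that cells stayed intact.

**Limits:** Supporting evidence is thin, and leftover PfEMP1 is inferred. The remedy fails for resistant variants, including some VAR2CSA types, and any loss of other antigens will inflate the PfEMP1 share.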